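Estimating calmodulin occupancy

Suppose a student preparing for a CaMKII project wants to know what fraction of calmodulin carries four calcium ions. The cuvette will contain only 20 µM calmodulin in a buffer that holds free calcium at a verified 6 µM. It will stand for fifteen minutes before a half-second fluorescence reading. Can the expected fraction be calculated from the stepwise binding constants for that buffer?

It can. Equilibrium shortcuts become troublesome when predicting CaMKII autophosphorylation within seconds of a limiting calcium addition, where they can greatly exceed lobe-resolved kinetics. This cuvette holds calmodulin alone, already equilibrated at known free calcium, and the brevity of the reading changes nothing.

Apply the Adair-Klotz equation with stepwise association constants K1 to K4. Assign weights of 1, K1c, K1K2c², K1K2K3c³ and K1K2K3K4c⁴ to the forms carrying zero through four ions. Set c to 6 µM, divide the last weight by the sum of all five, and report that fraction.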